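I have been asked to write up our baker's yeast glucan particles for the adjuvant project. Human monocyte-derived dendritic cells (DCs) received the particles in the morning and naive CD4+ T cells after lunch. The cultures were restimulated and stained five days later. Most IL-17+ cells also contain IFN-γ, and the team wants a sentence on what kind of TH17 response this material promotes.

Before I credit the particles, I need to rule out our schedule. Dectin-1 signaling induces IFN-β and then integrin β8, which helps release active TGF-β, but the integrin takes roughly 8 to 16 h to build up. Our T cells probably began responding without that brake on IFN-γ, and five days together would not undo it.

I will prime DCs from each donor for 3 h and 48 h, with unstimulated controls, then culture them 1:1 with naive T cells for five days and restimulate. Extra short-primed wells will get 20 ng/ml active TGF-β1. For each arm I need total IL-17+ frequency and double-positive cells divided by all IL-17+ cells.

If both longer priming and TGF-β1 turn the co-producers into a minority, the early start likely explains our plots. The timing evidence comes from one laboratory using other stimuli, so I will also follow active TGF-β with reporter cells. For now, my sentence will give the priming time and say that co-culture may have begun before TGF-β activation.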